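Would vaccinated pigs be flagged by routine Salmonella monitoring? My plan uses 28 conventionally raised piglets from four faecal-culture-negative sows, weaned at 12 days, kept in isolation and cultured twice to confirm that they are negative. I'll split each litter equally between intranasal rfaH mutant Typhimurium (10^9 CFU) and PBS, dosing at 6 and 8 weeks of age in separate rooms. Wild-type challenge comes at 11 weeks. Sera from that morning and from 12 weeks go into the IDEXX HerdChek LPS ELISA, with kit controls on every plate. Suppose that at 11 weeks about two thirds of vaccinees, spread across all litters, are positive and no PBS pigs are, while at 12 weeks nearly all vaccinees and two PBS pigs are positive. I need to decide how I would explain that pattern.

I'll start with the antigen, since an rfaH mutant might be expected to escape an LPS test. RfaH helps transcription run through the long operons for LPS core and O antigen. Losing it greatly reduces full-length LPS but need not abolish it, so the bacteria can still present some O antigen alongside truncated core. Part of each intranasal dose will be swallowed or sneezed out, but some reaches the tonsils and lymph nodes, and two doses of 10^9 live cells offer plenty of stimulation. Mucosal IgA and antibodies to proteins are largely left behind by this assay, while serum IgG that binds the LPS coating counts. A modest response would therefore leave some pigs above the cutoff and others below it.

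Could that IgG have come from the sows? Negative cultures don't exclude earlier exposure, and weaning at 12 days doesn't prevent colostral transfer. However, with a half-life of roughly two weeks, only a few percent would remain at 11 weeks, further diluted by growth. To explain the result, it would also have to persist only in vaccinees, although their PBS littermates suckled the same sows. Nor could decaying antibody turn two negative controls positive a week later.

I also wonder about stray Salmonella infection in the vaccine room. That could mimic a vaccine response, but isolation and repeated negative cultures make it much less likely than a response to the large doses deliberately given.

I would explain the 11-week positives, about nine of 14, as vaccine-induced antibody, probably against residual O antigen, with a possible contribution from core epitopes. At 12 weeks, challenge has boosted the primed pigs, while just two controls have mounted a primary response quickly enough to cross the cutoff. So yes, many vaccinated pigs would be flagged, and at this dose and timing the ELISA would not reliably distinguish vaccination from infection.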